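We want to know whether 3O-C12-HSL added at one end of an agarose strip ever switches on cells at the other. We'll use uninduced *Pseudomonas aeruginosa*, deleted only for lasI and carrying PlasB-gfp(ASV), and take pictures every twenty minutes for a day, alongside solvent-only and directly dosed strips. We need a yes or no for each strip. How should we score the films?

You are inferring an event from a product that can outlive it. Wherever that product is cleared slowly, past activity looks like present activity. In *P. aeruginosa*, GFP(ASV) can have a half-life of about six hours despite its tag, so cells may glow long after the signal has gone. This isn't seen consistently across labs, and you should measure the decay in your own strain if you ever want switch-off times.

Your question, though, is whether the cells switched on at all. They start uninduced, so even lingering GFP records a response during the experiment. Slow clearance cannot change that answer, and you need no decay correction. Set a threshold from the time-matched solvent strip, see that the directly dosed cells cross it, and score yes if the far-end cells cross it at any time.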